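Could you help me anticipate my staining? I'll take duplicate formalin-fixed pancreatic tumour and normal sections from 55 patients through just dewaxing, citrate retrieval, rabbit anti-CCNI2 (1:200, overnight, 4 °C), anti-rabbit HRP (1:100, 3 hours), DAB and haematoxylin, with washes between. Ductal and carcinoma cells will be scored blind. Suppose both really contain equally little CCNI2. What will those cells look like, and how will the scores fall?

Both ductal and carcinoma cells should show blue nuclei with unstained or faintly tan cytoplasm. Scores should cluster in the negative to weak categories, with no consistent difference between tumour and normal tissue.

Your sequence has no peroxide block, so it is reasonable to wonder whether endogenous peroxidase will create false positives. The activity that survives fixation, embedding and heat retrieval is mainly in red cells and granulocytes. Those may turn brown, especially in vessels and inflamed or necrotic areas, but ductal and carcinoma cells have very little such activity. This would matter if you measured total brown area. Someone scoring epithelial cells by their morphology can readily exclude blood cells.

There is also no protein block, and three hours of secondary at 1:100 is generous, so you may see some diffuse tint, most visibly in collagen, necrotic material and section edges. With proper washing, that is more likely to move an occasional epithelial score from negative to weak than to produce convincing staining. To create a false difference, it would have to favour intact carcinoma cells over normal ducts across many patients, and there is little reason to expect that with identical processing.

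Expect duplicates mostly to agree, with occasional one-grade differences, and the two sets of 55 scores to overlap broadly at the low end of your scale.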